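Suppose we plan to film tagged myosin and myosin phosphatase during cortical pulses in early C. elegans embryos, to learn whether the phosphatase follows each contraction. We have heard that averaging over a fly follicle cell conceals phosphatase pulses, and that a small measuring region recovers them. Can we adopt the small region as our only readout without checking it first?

Use it, but check it against the whole-surface mean, for the following reason.

Let a patch occupy a fraction f of the imaged surface, with mean intensity P, and let the remainder have mean intensity Q. The overall mean is

M = fP + (1 − f)Q.

For constant f,

ΔM = fΔP + (1 − f)ΔQ.

M barely changes when the two terms cancel, or when both are tiny. Measuring P directly escapes both the cancellation and the dilution.

At the basal surface of fly follicle cells, phosphatase P oscillates about a minute after myosin while M stays almost steady. Cancellation is the likelier reason, although a slight uptake from the cytoplasm would also fit.

The algebra does not tell us how P and Q behave in a worm embryo. Draw a small region on each myosin focus, follow it as it moves, and plot bleach-corrected P and M for both proteins, with an inert fluorophore as an artifact control. Keep M if it shows the same pulses, and use P for timing if only P oscillates.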